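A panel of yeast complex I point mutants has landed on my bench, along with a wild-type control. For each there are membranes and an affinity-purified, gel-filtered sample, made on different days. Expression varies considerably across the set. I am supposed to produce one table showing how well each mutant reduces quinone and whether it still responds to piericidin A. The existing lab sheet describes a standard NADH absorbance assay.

Replacing NADH with deamino-NADH (dNADH) comes first, even for the purified samples. Yeasts such as Yarrowia have a second enzyme, NDH2, that passes electrons from NADH to quinone, escapes piericidin and can remain after both purification steps. It could give me a convincing resistant mutant whose complex I does nothing. Since its level varies by preparation, no single correction will serve, but dNADH leaves it essentially silent.

My working order is as follows.

1. I screen all purified samples on SDS-PAGE for an unexpected band close to 60 kDa, with mass spectrometry for confirmation.
2. I equilibrate the assay medium at 32 °C. It contains 250 mM sucrose, 20 mM Tris-HCl (pH 7.5), 0.15% CHAPS and 0.15% asolectin.
3. I dispense enzyme at 0.5 µg/mL with 200 µM decylubiquinone, pairing uninhibited wells with wells containing 1 µM piericidin.
4. I initiate turnover with 200 µM dNADH. Diagnostic wells get NADH, where any additional insensitive activity flags NDH2.
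5. I fit the straight portion of A340 minus A380 and calculate µmol/min/mg = |ΔA/min| / (4.81 mM⁻¹ cm⁻¹ × cm of path × mg/mL of enzyme).
6. I quantify content through the flavin site, using 100 µM dNADH, 500 µM APAD⁺ and piericidin, with alamethicin for membranes. The readout is A400 minus A450 (3.16 mM⁻¹ cm⁻¹).

The table will show inhibited wild type as the dNADH baseline. Mutants that stay at this level with or without piericidin will be entered as undetectable and left unnormalized. Otherwise my worst expressers would gain the most fictitious activity. Mutants well above it despite piericidin will get an inhibitor titration, since automatic subtraction would hide real resistance.

Some preparations may be clean, but I will return to NADH only if both donors agree in rate and sensitivity throughout. I will also avoid labeling residues as catalytic without structural or spectroscopic support, because a nonfunctional N2 cluster can abolish activity too.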